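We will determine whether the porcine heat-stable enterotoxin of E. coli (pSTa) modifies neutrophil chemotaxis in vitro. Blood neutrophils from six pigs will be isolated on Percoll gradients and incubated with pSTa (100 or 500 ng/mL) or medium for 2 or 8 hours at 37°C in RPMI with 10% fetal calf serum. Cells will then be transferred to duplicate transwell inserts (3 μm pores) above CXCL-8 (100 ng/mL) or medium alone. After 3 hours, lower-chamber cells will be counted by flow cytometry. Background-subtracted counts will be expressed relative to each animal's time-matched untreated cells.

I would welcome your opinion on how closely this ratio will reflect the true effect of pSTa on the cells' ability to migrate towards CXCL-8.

Let's start with what this assay inherited from fresh human neutrophils. It assumes that cells recognise the chemokine, squeeze through 3 μm pores, stay alive and drop into the lower well. Pig neutrophils are similarly deformable and respond to CXCL-8, so the basics carry over. Human CXCL-8 may be less potent on them, but that affects both arms and matters only if migration barely exceeds background.

Next, we are asking short-lived cells to last up to 11 hours. Some will undergo apoptosis, but serum supports survival and the time-matched control absorbs ordinary ageing. To mimic a 20% migration defect, pSTa would have to remove roughly a fifth of the otherwise competent cells. That seems unlikely for a peptide that acts through guanylyl cyclase C, a mainly epithelial receptor, and is not cytolytic.

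Finally, we miss cells that stick to the tube or membrane. A shared fractional loss cancels, and we have no particular reason to expect pSTa to change adhesion substantially.

So we should expect the ratio to reflect the effect on net CXCL-8-directed migration reasonably closely, with the 8-hour value somewhat noisier. We can run it as planned, subtracting each treatment's own medium-only count and remembering that a 3-hour endpoint measures how many cells arrive better than how fast they move.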